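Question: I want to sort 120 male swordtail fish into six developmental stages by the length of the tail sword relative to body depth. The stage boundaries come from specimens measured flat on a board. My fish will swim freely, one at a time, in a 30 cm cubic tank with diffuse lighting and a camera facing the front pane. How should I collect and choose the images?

Best answer: Your standards were measured in a fixed plane, whereas your subjects can point wherever they please. Once a line swings out of the plane facing the camera, its image contracts. Turning by 25 degrees removes about 9%, and that can easily pass for a true side view when you have no adjacent views to judge by.

A fish heading slightly toward or away from the glass shows a reduced sword relative to its body depth. I'd therefore suspect that males just above a boundary will be placed a stage too early, making development seem delayed. Geometry gives that direction, but can't tell you how many fish will be affected.

Don't rely on a single picture that looks like a good profile, since it may well understate the sword. Film each male through several passes along the front pane, compare the frames, and measure the one in which the sword is straight and closest to perpendicular to the camera's axis. For perhaps thirty fish, also measure the first frame you would have accepted. Record the fraction that change stage and the average signed change, which should be upward if foreshortening matters. Combine stages that often trade members, and for any fish with only one usable image, give a broad stage and say that it may be too early.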